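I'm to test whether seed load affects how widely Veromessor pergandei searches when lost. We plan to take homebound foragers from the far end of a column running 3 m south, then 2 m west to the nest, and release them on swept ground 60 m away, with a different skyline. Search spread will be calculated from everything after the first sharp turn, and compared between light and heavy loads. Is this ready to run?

Recognisable landmarks would be the obvious worry, but a distant site with a different skyline takes care of that.

I'm less easy about letting a turn define being lost when the journey home contains a turn of its own. An animal that carries on with such a journey will change direction while still on course, and a rule based only on turning will count the remainder as wandering.

Our ants have a westward leg still to walk. In this species, displaced foragers can switch to the next leg without pheromone or familiar views, probably prompted by their running estimate of distance and direction. That westward run would inflate my search spread, and if load altered its length, I could report a difference in searching that was really a difference in retracing.

So the analysis needs changing first. I'll record five minutes per ant and split paths at turns over 60° that are held for at least 20 cm. Within each load group, I'll apply a Rayleigh test to each successive segment's headings. If the second segments cluster, and the 95% confidence interval matches west rather than the way back to release, I'll treat them as retracing. I won't demand a 3 m run beforehand, since the turn can come at only 40–80% of the distance to the bend. Spread will be measured from the segment where headings scatter.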